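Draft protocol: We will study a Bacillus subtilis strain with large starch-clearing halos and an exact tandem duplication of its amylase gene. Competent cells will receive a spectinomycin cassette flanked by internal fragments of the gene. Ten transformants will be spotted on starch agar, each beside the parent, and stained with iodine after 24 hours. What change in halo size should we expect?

Comments: Agar depth can alter halos, but the neighbouring parent controls for that. More troublesome is that one construct can make two different mutants, which the draft treats as a single group. A collection selected only for having been altered need not contain every possible alteration.

If one amylase copy supplies most of the activity and all ten insertions fall in its partner, the halos will barely shrink, and you could wrongly decide that either copy suffices. In pneumococcus, identical tandem copies can give very lopsided knockout recovery, with the apparent driver being the one missed. Nobody knows why, so in Bacillus this is only a suspicion. Still, unchanged halos cannot establish redundancy until you know what was hit.

1. Collect about twelve clones from separate transformations.
2. Locate each insertion by PCR, pairing a primer beyond the insertion site with one outside the duplication for copy one, or spanning the junction for copy two. Verify that the duplication remains.
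3. If both mutants appear, compare their halos directly.
4. If one is absent, compare the copies' upstream regions using reporters, and try a homology arm specific to the missing position, a reasonable but unproven remedy.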